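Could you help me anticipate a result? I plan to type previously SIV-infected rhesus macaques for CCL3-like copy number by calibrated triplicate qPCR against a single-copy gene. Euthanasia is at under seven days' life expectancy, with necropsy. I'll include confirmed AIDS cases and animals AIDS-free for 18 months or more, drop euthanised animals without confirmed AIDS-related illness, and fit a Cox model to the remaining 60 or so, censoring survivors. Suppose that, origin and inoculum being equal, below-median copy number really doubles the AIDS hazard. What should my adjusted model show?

I'll start with the copies in each animal's DNA, which become a qPCR ratio and then a label of high or low. Dividing by a single-copy gene removes most variation in DNA input, and a common calibration error leaves the ranking intact. Noise can still push animals across the median. If one in ten were misclassified, a true ratio of 2 would shrink to roughly 1.7. However, the animals that swap will mostly be borderline ones, so I expect modest attenuation.

Next I follow the disease into an event date. Euthanasia within a week of expected death shifts that date very little against a course of months or years, and necropsy checks the cause. The animals left behind are those euthanised without confirmed AIDS, plus any still well but followed for under 18 months. Dropping them removes time at risk, which inflates the absolute hazard. To move the ratio much, though, these exclusions would need to be numerous and fall unevenly between the copy-number groups. Nothing here suggests that. I would still censor them at their last observation as a check.

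Finally, the labels and dates reach the model. Origin could carry its own survival effect into the comparison, since Chinese-origin animals tend to have more copies and slower disease. I take your adjustment to include origin and inoculum, which deals with that at some cost in precision. If about 40 animals develop AIDS, the standard error of the log hazard ratio would be roughly 0.32, and somewhat larger after adjustment.

I would therefore expect an adjusted hazard ratio near 2 for below-median copy number, perhaps slightly lower, or near 0.5 if you code the groups the other way. A rough 95% interval would run from 1 to 4, so the effect could be real and correctly estimated yet miss conventional significance.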